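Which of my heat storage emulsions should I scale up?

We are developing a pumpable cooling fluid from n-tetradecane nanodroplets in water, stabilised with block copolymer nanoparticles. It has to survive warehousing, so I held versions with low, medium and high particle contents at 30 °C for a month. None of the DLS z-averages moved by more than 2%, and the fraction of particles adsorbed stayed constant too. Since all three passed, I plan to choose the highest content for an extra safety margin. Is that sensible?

You don't yet know that any of them passed. An oil with even slight water solubility can migrate from small droplets to large ones, and over weeks the z-average may barely respond while the sizes spread out or form two populations. The adsorbed fraction can also stay constant during growth. Extra particles may even speed coarsening, as they give smaller droplets and leave more particles free.

Choose according to how well each version preserves its whole distribution, above all its width. Analytical centrifugation suits this because it separates droplets before detecting them, whereas DLS measures the mixture.

1. Remake the three versions in replicate, and measure them when new and once a week. Reasonable first settings are 1% v/v droplets, 2 mm cells and speeds increasing stepwise from 500 to 4000 rpm. Keep the oil liquid throughout.

2. Turn each creaming velocity v into a diameter with d = √[18ηv/(Δρa)]. Here η is the viscosity of the aqueous phase, Δρ is its density minus the oil's, and a is the centrifugal acceleration. Leaving out the heavier shell skews absolute sizes, but is fine for trends.

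3. Superimpose the volume-weighted cumulative plots. Record the mean, the standard deviation and any coarse tail or extra population, and believe only changes that exceed the variation between replicates.

4. See whether DLS polydispersity climbed, and look for big droplets under a light microscope.

5. To find out whether ripening is responsible, age a squalane version too. It should change little at room temperature.

If you can't get centrifuge access, compare first and last polydispersities and treat a clear increase as broadening. Z-averages alone leave the question open.

Tetradecane is less soluble than dodecane, and experience of this effect is confined to a few related emulsions, so yours may prove fine. The overlays will tell you before you pay for scale-up.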